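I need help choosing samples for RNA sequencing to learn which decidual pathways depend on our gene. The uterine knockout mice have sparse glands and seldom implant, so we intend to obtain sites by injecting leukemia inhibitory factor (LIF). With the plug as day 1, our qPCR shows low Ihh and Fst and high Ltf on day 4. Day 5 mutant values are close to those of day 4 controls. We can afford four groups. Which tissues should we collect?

Most people would inject on day 4 and sequence both genotypes on day 6. Here that could compare unattached uterus with decidua, making much of the decidual program appear dependent on your gene. Your markers suggest that progesterone priming finishes a day late.

Give mutants 50 µg LIF intraperitoneally at 09:00 on day 5. Because this timing rests on one line, first confirm day 6 attachment with blue dye and COX2, alongside vehicle-treated mutants. Your first two sequencing groups are day 7 rescued sites and day 6 control sites, matched for time since attachment.

Use the other two for diapause in both genotypes. Remove the ovaries on the morning of day 4 and give 2 mg progesterone subcutaneously daily from day 5 through collection. Reactivate on day 9 with 25 ng subcutaneous estradiol plus 50 µg LIF, and collect on day 11.

Differences that disappear, perhaps including Bmp2 and Wnt4, probably reflect insufficient priming. Those that persist are better candidates, although missing gland secretions could also explain them.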